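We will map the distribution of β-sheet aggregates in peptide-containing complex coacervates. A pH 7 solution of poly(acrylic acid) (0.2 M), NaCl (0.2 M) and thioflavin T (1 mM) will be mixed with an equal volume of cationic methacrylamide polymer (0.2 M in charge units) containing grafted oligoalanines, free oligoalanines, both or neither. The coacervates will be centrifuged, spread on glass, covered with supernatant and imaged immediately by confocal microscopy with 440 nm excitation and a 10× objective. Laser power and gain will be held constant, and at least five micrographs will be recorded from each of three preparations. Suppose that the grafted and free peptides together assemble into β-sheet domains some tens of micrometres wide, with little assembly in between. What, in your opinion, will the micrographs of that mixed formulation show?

A thioflavin T molecule begins as a cation loosely associated with poly(acrylic acid). On mixing, the cationic polymer competes for those charges, and the dye distributes between coacervate and supernatant. It is present while the peptides assemble, so it need not penetrate finished domains. Centrifugation and spreading move it with its surroundings, and covering with supernatant prevents drying or a change in salt concentration before imaging.

One concern is that the viscous coacervate restricts the dye's internal rotation and makes it fluoresce without any β-sheet. To hide the domains, this background would have to rival the bound signal. A hydrated, mobile polymer network generally restrains the dye much less than a β-sheet binding site does, so a diffuse glow is more likely, and the peptide-free sample will show its level.

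The final dye concentration of 0.5 mM is also high enough to raise concerns about absorption and self-quenching. Over a shallow imaging depth, however, attenuation should be modest, and reversing the contrast would require bound dye to be almost wholly quenched. These effects are more likely to make brightness nonlinear with β-sheet content.

The mixed formulation should therefore show bright, probably irregular patches some tens of micrometres wide against a dimmer, fairly uniform coacervate. A 10× objective will resolve the patches readily, though not individual fibrils. Any trapped supernatant droplets should appear as dark, rounded holes. The bright patches can be read as a qualitative map of the β-sheet domains.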